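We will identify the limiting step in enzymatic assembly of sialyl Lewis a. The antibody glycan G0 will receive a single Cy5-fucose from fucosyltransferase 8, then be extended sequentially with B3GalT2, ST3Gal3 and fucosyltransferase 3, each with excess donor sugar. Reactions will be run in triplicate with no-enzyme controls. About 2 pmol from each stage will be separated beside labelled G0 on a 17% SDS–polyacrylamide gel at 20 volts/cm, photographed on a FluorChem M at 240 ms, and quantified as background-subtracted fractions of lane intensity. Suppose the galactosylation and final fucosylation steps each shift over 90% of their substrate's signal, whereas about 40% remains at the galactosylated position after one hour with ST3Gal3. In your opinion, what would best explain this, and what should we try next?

Sialylation by ST3Gal3 is the limiting step, most likely because there is too little activity to finish in an hour. Try more enzyme and a longer time course with fresh CMP-sialic acid, adding alkaline phosphatase to remove inhibitory CMP if conversion stalls. Complete this step before adding fucosyltransferase 3, which would otherwise divert unsialylated glycan into Lewis a.

Could nonlinear fluorescence exaggerate the remainder? Every glycan carries one Cy5, and 2 pmol in a band is roughly micromolar or less, far too dilute for self-quenching. Saturation would have to be severe to make a trace resemble 40%, and the other steps read over 90% with identical loading and exposure. Sialylation is about 60% complete.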